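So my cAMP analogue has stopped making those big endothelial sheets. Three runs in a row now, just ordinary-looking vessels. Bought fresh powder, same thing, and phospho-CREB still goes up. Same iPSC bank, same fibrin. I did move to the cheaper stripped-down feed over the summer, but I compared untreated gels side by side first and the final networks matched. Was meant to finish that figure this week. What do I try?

Go back to the old feed. The analogue probably needs something you've dropped, most likely VEGF and FGF2, or failing that serum. These cultures can build ordinary networks without added growth factors, yet need them to form sheets in response to cAMP, so your untreated gels could match while the drug response changed. Phospho-CREB shows that the drug still works.

- Split one batch between old and new feeds, each with and without analogue, in triplicate.
- Add a new-feed arm with all the missing supplements restored, and another with just VEGF and FGF2 at their old concentrations, if those changed. Restore the two together, since it's unclear whether either alone is enough.
- If neither feed gives sheets, check supplement lots, seeding density and dosing day, and thaw an earlier passage.

Order the old feed today, and use it from the same stage as before. If the sheets return, finish the figure in that medium and name it in the legend, showing the stripped-down result alongside without pooling the two feeds.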